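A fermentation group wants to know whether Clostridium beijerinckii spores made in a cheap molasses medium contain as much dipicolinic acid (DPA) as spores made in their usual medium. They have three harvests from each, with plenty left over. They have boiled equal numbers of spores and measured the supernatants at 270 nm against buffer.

Converting these readings straight to DPA could credit nearly empty spores with a full load. Absorbances add, so:

Boiled A270 = B + H + D.

B is whatever enters the liquid without boiling, H is other absorbing material freed by heat, and D is the DPA freed by heat. A buffer blank removes none of them. Equal totals can therefore hide a large B and almost no D. This is known from DPA-less Clostridium difficile mutants, though its frequency elsewhere is unknown.

To obtain B, hold a matching aliquot at 37°C during the hour of boiling, then pellet both. Do this for every harvest, because B varies. It follows that:

Boiled A270 − unboiled A270 = H + D.

Isolating D requires a specific assay. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm. Convert the terbium-dependent signal using standards in that buffer:

DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

Prefer this value, provided that DPA spiked into the extract is recovered.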